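Less than a hundred picoamperes is often all the proton current you get from a monocytic suppressor cell in a mouse tumor. At that size, leak shifts the voltage where the current seems to reverse. Apply the usual amplitude and reversal standards, and you would probably discard many good recordings.

Chemists face something similar when mass spectrometry software ignores signals below a fixed intensity. Strong ions survive, while the weak partners needed to assign molecular masses can vanish. Criteria made for strong examples erase feeble ones. Keep that in mind for this experiment.

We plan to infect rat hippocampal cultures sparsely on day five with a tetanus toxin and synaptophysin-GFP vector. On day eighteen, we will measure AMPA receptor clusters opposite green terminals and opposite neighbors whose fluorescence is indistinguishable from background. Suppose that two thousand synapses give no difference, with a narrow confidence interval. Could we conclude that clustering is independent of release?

Once again, signal strength decides what counts, and weak cases land on the wrong side. Our tiny current, our missing ion, is a terminal with too little GFP to see but enough enzyme to cleave the release protein VAMP2. And we go further than discarding it: we call it a control. Comparing silent synapses partly with other silent synapses could hide a real effect, however narrow the interval.

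So the null would be inconclusive. Many terminals without detectable GFP can have lost VAMP2, and moving the cutoff won't find them. That evidence is qualitative, so measure the fraction yourself with bassoon and uncleaved-VAMP2 staining, allowing for the toxin-free baseline. To answer the original question, infect sister cultures on day five with either the toxin vector or a reporter-only vector. Choose dendrites of cells that are not themselves green, and compare synapses contacted by clearly green terminals in both.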